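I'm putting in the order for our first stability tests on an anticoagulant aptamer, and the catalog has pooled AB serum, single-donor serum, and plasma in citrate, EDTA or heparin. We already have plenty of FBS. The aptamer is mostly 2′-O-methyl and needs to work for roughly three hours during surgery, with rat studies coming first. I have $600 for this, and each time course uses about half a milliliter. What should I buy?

Buy pooled rat serum, single-donor human sera, and pooled citrated plasma from both species. Serum tests nuclease resistance, while citrated plasma lets you measure anticoagulant activity. Small sizes should fit within $600, but check dry-ice shipping.

1. Get about 10 mL of rat serum, ideally from your study strain, since rats come first and degradation differs between species.

2. Add the smallest vials from at least three human donors and test them separately. Half-lives can differ more than tenfold between sera, which one pool would hide. None of the sera should be heat-inactivated.

3. Get 5 to 10 mL each of rat and human citrated plasma, sold as suitable for coagulation testing.

4. Spend what remains on aPTT or PT reagent, whichever suits your target.

Skip EDTA plasma, and don't use citrated plasma for the stability incubation, because chelation suppresses nucleases and flatters the half-life. Heparin ruins clotting assays and can compete for aptamer binding. Your FBS is useful only for practicing the method.

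Start with 1 to 2 µM aptamer in 90% serum at 37 °C, sampling at 0, 5, 15 and 30 minutes, then 1, 2, 3, 6 and 24 hours for a denaturing gel. Include an unmodified oligo to confirm nuclease activity, and freeze the sera in single-use 0.5 mL aliquots.

A mostly 2′-O-methyl aptamer will probably survive three hours in ordinary serum, but may not in a highly active one. Before redesigning over that, run a clinically validated benchmark alongside it, such as pegaptanib's oligonucleotide with matching PEG status, to see how harsh that serum is. Unless your aptamer is PEGylated, kidney clearance is more likely to limit its duration in rats.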